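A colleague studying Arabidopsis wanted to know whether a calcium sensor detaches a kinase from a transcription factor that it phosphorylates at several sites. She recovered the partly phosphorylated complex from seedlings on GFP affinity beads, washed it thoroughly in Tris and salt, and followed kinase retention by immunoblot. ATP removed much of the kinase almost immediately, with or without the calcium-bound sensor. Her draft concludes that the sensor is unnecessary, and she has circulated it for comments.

The conclusion is premature, because the preparation may have done the sensor's job already. A kinase paused between phosphate transfers can hold ADP, and a regulator may act by helping it leave. Nucleotide-free washes can drain that site while the proteins stay together. Added ATP then meets no barrier.

She should split fresh beads in buffer containing 10 mM MgCl₂ and give one portion 10 µM ADP. Loading is long enough when extending it no longer reduces release by ATP alone. With no intervening wash, both portions should receive buffer, 100 µM ATP, sensor, or ATP plus sensor. She should then follow kinase per unit of bead-bound substrate, relative to time zero. Because the nucleotides compete, their ratio needs titrating and then holding constant.

If ADP suppresses ATP-only release and the sensor restores it, the sensor promotes disassembly of the ADP-loaded complex. This approach rests on one animal complex and may not transfer to hers. Should loading make no difference, she can consider lost partners, membranes or phosphatases.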